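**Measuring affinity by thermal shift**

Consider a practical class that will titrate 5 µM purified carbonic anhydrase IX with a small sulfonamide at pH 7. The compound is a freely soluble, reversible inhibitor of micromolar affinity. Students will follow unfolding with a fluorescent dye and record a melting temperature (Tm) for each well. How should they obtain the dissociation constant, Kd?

They should fit the whole curve with the standard ligand-depletion model. That approach misleads with certain picomolar sulfonamides, for which this enzyme's Tm stops rising at one ligand per protein and the model interprets the missing rise as weaker binding. The class compound, however, is micromolar. Much of the enzyme is still unoccupied at one equivalent, and further ligand continues to stabilize it.

Begin by preparing twofold dilutions from 200 µM, together with ligand-free wells. Keep protein, buffer and solvent concentrations identical throughout, since solvent alone can shift Tm. Heat at 1 °C/min and take the midpoint of each unfolding transition.

Next, relate total ligand L to total protein P:

L = (K − 1)[Kd + P/(2K)]

Here K is the unfolding equilibrium constant of the free protein, and both K and Kd refer to the Tm of the well in question. Calculate K = exp(−ΔG/RT), obtaining the unfolding free energy from the ligand-free Tm and the enthalpy and heat capacity change of unfolding. The term containing P accounts for ligand taken up by the protein.

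Then adjust the affinity to give the best match to Tm across all concentrations. Use the binding enthalpy to relate Kd at the melting temperatures to Kd at the reporting temperature, and state whether that enthalpy was measured or assumed. Keeping the upper concentrations matters most, because they give the largest shifts. Forcing the curve through the small shift at 1:1 would discard the most informative wells and magnify the error in a single point.

Finally, inspect the residuals and confirm that replicates agree, as for any fit. There is no need for a second titration at a pH that weakens binding. Report the whole-curve Kd with its uncertainty, pH and temperature.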